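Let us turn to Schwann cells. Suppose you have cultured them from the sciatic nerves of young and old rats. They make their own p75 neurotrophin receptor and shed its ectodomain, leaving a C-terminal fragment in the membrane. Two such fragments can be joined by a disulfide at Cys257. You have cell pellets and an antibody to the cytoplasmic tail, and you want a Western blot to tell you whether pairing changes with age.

Put 1% β-mercaptoethanol, about 140 mM, in the SDS sample buffer for both age groups. I know that sounds backwards when you are measuring a disulfide. But with no reductant, this fragment can run as a heavy smear with little monomer, probably because it is caught in aggregates. Undercount the monomer and you exaggerate pairing. A fifth of the standard 5% can clear that smear while the transmembrane link holds.

You should still lyse cold with protease inhibitors and 10 mM iodoacetamide, although blocking thiols is no guarantee against smearing. Give all tubes equal heating and equal time in buffer, and don't swap in DTT. Then divide the signal near 50 kDa by the signal at 25–30 kDa. That ratio compares young with old, but it isn't the absolute proportion in a cell.

How firm is the recipe? It rests on one laboratory's practice, so try your own lysate at 0%, 1% and 5% in well-separated lanes. Go lower if you lose the dimer, and slightly higher if the smear stays.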